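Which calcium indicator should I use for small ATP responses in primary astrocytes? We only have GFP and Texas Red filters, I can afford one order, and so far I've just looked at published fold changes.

I'd order Cal-520 AM. It fits your GFP filters, is well retained, and its Kd of about 320 nM suits small responses. Published fold changes run from zero to saturation, so affinity and resting signal matter more here.

1. Dissolve it in dry DMSO and freeze single-use aliquots.
2. Load at 4 µM with 0.02% Pluronic F-127 for 60 minutes at 37°C, then wash and rest for 20 minutes.
3. Image at 2 Hz in dim light, trying 0.1 to 10 µM ATP, with 100 µM as a positive control. Include a buffer-only addition, because astrocytes respond to flow.

Choose Calbryte 590 AM if your cells already express GFP, checking its overlap with your red filters. For imaging over days, GCaMP6s is better if you already have viral delivery.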